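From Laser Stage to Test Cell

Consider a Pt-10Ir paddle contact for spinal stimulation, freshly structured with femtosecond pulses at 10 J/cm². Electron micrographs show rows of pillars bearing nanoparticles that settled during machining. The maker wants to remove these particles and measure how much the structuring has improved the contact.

Clean the contact with a CO₂-snow jet angled about 30° to the stage. Ethanol sonication, the customary choice, can break 5–10 µm pieces from the pillars in only a minute. The contact then looks intact but has less capacitance and charge storage, so the improvement is understated. Snow achieves similar stability and generally preserves more of both, while still detaching pieces up to 2–4 µm. Because these sizes come from limited evidence, image the same sites before and after treatment, and adopt the mildest spray that removes the particles.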